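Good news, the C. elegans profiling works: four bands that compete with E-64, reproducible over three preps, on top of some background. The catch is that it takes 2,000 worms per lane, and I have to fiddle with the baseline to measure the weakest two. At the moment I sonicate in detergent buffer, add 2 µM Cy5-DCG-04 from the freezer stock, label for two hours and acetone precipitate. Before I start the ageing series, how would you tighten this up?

I'd drop the acetone precipitation first and lyse in a much smaller volume. Precipitation adds variable losses, and 2,000 adults should provide enough protein for several lanes. Four reproducible, competed bands mean the assay itself is sound.

- Sonicate the washed pellet cold in 50 to 100 µl of 50 mM acetate pH 5.5, 0.1% Triton and 2 to 5 mM fresh DTT. Use a water bath sonicator if you have one, and check under the microscope that the worms have broken.
- Clarify, adjust to 1 to 2 mg/ml and label 20 to 30 µg. Stop with 4× sample buffer, heat and load directly.
- Try hydrolysing the probe. The standard stock is an ethyl ester, and the free acid can give less background in detergent extracts. Just before use, incubate 100 µM probe in 10 mM NaOH and 10% DMSO for one hour in the dark (longer risks the epoxide), then dilute into the buffered lysate. Proteases may differ in which form they prefer, so compare both with and without E-64, and switch only if all four bands remain and the weak pair is clearer.
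- Compare 0.25, 0.5, 1 and 2 µM probe for 30 and 60 minutes against your current conditions, each with an E-64 control. Background keeps rising after targets saturate, so I'd expect 0.5 to 1 µM for 30 to 60 minutes to win. Judge by the two weakest bands.
- Run the dye front off and rinse the gel before scanning. If free probe still obscures the bands, keep the precipitation, with identical volumes and timing throughout.

Then try 250, 500 and 1,000 worms, and run a lysate dilution series to confirm that all four bands respond linearly. Fix one baseline method now, using identical boxes in the matched E-64 lane to estimate background. If the weak pair stays marginal, take a second scan at higher gain for them, or report them as semiquantitative.

For the ageing series, normalise to total protein stain and put an aliquot of one pooled lysate on every gel, with ages mixed across gels. Yolk accumulates with age, so record worm counts and check the trend per worm too. Wash away bacteria, remove progeny and dead animals, and snap-freeze pellets from at least three independent cohorts so you can label them together with one batch of aliquoted probe. Pilot one old sample first, since its background and autofluorescence may be higher.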